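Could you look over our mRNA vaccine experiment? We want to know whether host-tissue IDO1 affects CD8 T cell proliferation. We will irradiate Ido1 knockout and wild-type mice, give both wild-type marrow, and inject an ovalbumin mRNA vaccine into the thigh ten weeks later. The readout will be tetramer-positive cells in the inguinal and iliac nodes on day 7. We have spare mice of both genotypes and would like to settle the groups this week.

Keep some mice of each chimera type unvaccinated, so that you can measure swelling from each group's own baseline. Tetramer counts alone combine recruitment with division.

The warning comes from iNOS in viral infection. Irradiated deficient hosts given wild-type marrow don't trap lymphocytes and have far fewer specific CD8 cells in day 4 nodes than control chimeras, yet intact knockouts have about twice as many as wild type. That may or may not extend to your gene and vaccine.

Irradiate both host types together and use one marrow pool. At harvest, take the same nodes from every mouse and count total as well as tetramer-positive cells. Divide vaccinated by unvaccinated totals for each type. Should knockout hosts show a clearly smaller rise, describe the host contribution as unresolved.

Vaccinate unirradiated mice of both genotypes too, and see whether losing IDO1 moves the specific count the same way with and without transplantation. If it does, and the chimeras swell comparably, go ahead and treat your counts as expansion.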